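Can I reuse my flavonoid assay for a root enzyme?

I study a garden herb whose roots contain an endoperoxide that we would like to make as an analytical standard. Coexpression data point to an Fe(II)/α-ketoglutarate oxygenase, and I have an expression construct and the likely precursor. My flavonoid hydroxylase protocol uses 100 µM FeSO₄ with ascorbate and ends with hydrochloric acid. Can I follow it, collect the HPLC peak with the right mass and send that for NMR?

The change that matters most is to omit the iron from your main reaction. The protein binds only a small share of that supplement. Ascorbate keeps the rest ferrous, and in that state it can split a peroxide and trigger rearrangement. You could end up bottling a pure isomer with exactly the right mass. The enzymatic evidence is narrow and comes from fungal work, but the peroxide chemistry is well established, and you can test it as you go.

Keep chelators out of the purification so that the enzyme brings its own metal along. Combine about 10 µM protein with 250 µM precursor, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Allow 2.5 hours at 30 °C, withdrawing aliquots along the way.

Beside it, run a tube with 100 µM FeSO₄. Check cofactor requirements with a third containing 1 mM EDTA and a fourth without α-ketoglutarate. Bound iron can sustain activity, sometimes even in EDTA, so don't conclude that no metal is needed.

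Stop everything with cold acetonitrile, as acid can cause rearrangements too. Adding EDTA at the end won't reverse earlier damage.

By LC-MS, inspect each candidate mass, including precursor plus 31.990 and 47.985 Da. If iron swaps one peak for another of the same mass, distrust the newcomer. A plant line blocked at the following step, if available, could supply a reference metabolite. If the products match in both tubes, your usual supplement is fine.

Should the unsupplemented protein do nothing, load it with iron and desalt, or add iron gradually up to roughly one equivalent. Let product identity decide the amount.

Finally, scale up whichever condition protects the product, and see whether a small portion isomerizes in Fe(II) and ascorbate without protein. NMR reveals an O–O bond only indirectly, so also look for a 2.016 Da gain on hydrogenolysis over palladium on carbon. Be aware that the diol may rearrange and that some peroxides give unusable mixtures.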